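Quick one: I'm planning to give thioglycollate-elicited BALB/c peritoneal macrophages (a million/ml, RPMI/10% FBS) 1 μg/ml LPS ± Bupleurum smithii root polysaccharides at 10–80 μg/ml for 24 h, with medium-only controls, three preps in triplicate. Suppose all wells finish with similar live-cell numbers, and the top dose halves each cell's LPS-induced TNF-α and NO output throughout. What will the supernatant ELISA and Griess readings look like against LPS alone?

My first thought is that a polysaccharide preparation could kill macrophages, so that fewer producers would mimic suppression. To explain a halving, though, it would have to remove roughly half the cells early on. Similar final live-cell numbers rule out anything near that in these largely non-dividing cultures, and the reduction per cell is already given.

Next I wonder whether the supernatant would faithfully reflect that reduction. TNF-α is released mostly early, while nitrite builds up later as iNOS is induced, so a brief inhibition could affect them differently. Here output is halved throughout, so both accumulated totals should fall proportionately. Medium nitrite adds a little background, but probably only a few micromolar at most, against roughly tens of micromolar after LPS.

So I expect the 80 μg/ml wells to show about half the LPS-induced TNF-α and half the LPS-induced nitrite, after subtracting the medium-only baseline, with both still clearly above that baseline. Raw absorbances may fall by less than half, so I would compare concentrations from the standard curves, diluting the ELISA samples into range. The lower doses will probably lie between this and LPS alone.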